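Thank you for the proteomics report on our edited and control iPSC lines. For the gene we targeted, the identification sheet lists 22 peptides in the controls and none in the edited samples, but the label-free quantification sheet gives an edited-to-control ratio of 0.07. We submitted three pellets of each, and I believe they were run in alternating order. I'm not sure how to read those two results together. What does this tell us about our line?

The protein is strongly reduced in your line, but these results can't tell us whether it is gone. Peptide counts don't scale with abundance, so a protein can go from 22 peptides to none and still be made at a low level. Nor should the 0.07 be read as 7% remaining, as it is at best a rough upper bound. Identification requires a matching fragmentation spectrum, whereas quantification software can produce a number without one.

There are a few possible sources for that number, likeliest first:

1. Missing values were imputed. Many pipelines fill blanks with low values so that a ratio can be calculated. If the edited intensities are blank or zero before imputation, the ratio is just a placeholder.
2. Match between runs borrowed identifications from the controls and assigned them to noise or unrelated peaks. Reprocessing with it switched off should remove those values, along with any real but weak signal.
3. A little control material carried over on the column, which alternating order would allow. This gives weak signal from the most intense peptides, also seen in blanks run after a control.
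4. A small amount of protein really remains, from unedited cells or a shortened product. Expect the same peptides in all three replicates, across the protein for a mixed population or missing a region for a shortened form.

The quickest check is to ask for the peptide-level intensities with imputation and matching turned off, along with the run order. That needs no new samples. If the edited values disappear, report the protein as "not detected in edited cells (n = 3), versus 22 peptides in controls" and leave out the ratio.

Whether protein remains below the detection limit depends partly on your edit. A verified whole-gene deletion leaves none, but a lost start codon or a frameshift just after it may allow translation from a later in-frame ATG. This varies by gene, so for such an edit, check the mRNA by qRT-PCR and try an antibody against a downstream epitope. Treat faint signal as possibly real until compared with a deletion line lacking the transcript.

If your conclusions need complete absence, request a targeted PRM run on three to five unique peptides from both sides of the edit, with edited samples injected first after a blank. A control digest dilution series will show how little could have been seen. Alongside sequencing that shows both alleles disrupted, a negative result there is convincing down to that limit. If you find wild-type sequence instead, reclone the line.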